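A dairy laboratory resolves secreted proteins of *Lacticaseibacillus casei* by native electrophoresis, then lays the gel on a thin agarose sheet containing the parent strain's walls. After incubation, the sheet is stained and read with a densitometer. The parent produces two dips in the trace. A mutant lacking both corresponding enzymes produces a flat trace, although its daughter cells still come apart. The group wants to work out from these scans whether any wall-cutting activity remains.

Remake the overlay with autoclaved cells of a poorly cross-linked derivative of the same strain. The reason follows from what the scanner measures.

1. Stain density roughly tracks retained wall, so dip depth is approximately proportional to starting wall minus remaining wall.
2. A fragment escapes only when every connection holding it to the network is broken.
3. More cross-links mean more connections. Limited cutting can therefore release almost nothing, giving a flat trace despite real activity.
4. Fewer cross-links should let the same cutting release more material, provided the enzyme still recognises it. Staying within one background helps preserve features that another strain might lack.

Try a class A penicillin-binding protein mutant, confirming an increased ratio of monomers to oligomers by muropeptide analysis. Harvest near OD600 0.3, wash and autoclave. Strip half with trichloroacetic acid and wash again, since removing wall polymers helps some enzymes and disables others. Cast each half separately, starting at 0.2% weight/volume.

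This mechanism is likely but unproven, and its extension to overlays is an inference. Check it against identically prepared parental cells.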